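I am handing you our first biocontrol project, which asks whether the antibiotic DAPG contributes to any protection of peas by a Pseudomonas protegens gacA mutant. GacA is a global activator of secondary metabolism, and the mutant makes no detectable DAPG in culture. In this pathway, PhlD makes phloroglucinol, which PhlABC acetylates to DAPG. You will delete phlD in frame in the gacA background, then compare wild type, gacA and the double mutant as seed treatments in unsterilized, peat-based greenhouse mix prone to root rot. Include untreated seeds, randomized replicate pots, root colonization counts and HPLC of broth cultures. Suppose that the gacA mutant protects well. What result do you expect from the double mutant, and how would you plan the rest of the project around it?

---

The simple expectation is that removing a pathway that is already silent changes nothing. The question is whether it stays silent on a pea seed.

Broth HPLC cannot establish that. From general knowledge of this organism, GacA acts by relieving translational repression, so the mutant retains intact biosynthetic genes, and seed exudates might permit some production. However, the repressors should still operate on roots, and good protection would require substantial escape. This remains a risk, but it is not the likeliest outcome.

Deleting phlD tests that risk only if it makes DAPG synthesis impossible in the pot. Does it? The deletion removes the cell's own supply of phloroglucinol but leaves PhlABC intact. A blank broth culture does not show that those enzymes are inactive without GacA, because a shortage of precursor alone would give the same blank. Unsterilized peat contains other microbes and decaying plant phenolics, either of which might supply this small, diffusible molecule. Both mutants could therefore make DAPG on the seed while making none in a flask.

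The double mutant should protect about as well as its parent, but that is expected whether protection comes from another mechanism or from DAPG made with outside precursor. It would show that phlD is dispensable and leave the role of DAPG unresolved.

The project should therefore include an in-frame gacA phlA mutant in the same trial, since it cannot acetylate phloroglucinol from any source. All three mutants should also be grown with and without a noninhibitory dose of phloroglucinol and assayed by HPLC. If feeding restores DAPG in gacA and gacA phlD, and only gacA phlA loses protection despite normal colonization, DAPG probably contributes through external precursor. Work should turn to other mechanisms if the phlA strain also protects fully.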